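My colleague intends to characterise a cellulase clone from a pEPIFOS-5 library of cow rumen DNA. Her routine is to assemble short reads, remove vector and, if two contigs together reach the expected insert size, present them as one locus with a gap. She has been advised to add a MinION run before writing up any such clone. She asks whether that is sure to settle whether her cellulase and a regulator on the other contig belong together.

Yes, provided the reads span the connections and she keeps the vector in the assembly. Long reads show directly whether the contigs meet each other or are separated by backbone.

Without them, her routine can produce a locus that never existed. Clones from this kind of library can carry two inserts on one circle, separated by two complete vector copies. The contigs can still total just over 30 kb, so her size check would pass while she paired the cellulase with a regulator that might come from a different microbe.

I recommend the following changes.

First, she should assemble the full circle from the long reads with vector removal switched off, then inspect the reads themselves. Those passing from one insert through a whole backbone into the other are the evidence for a double construct.

Second, she should check that assembly against a restriction digest, using an enzyme with sites in the inserts and none in the vector. An enzyme that cuts the backbone can yield the same fragments from a double circle as from two separate fosmids.

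Third, while the run is pending, she can examine short-read data from a restreaked colony before vector removal. A known single-insert control should have two contig ends adjoining vector. Four in her clone would mean treating the contigs as unlinked, without showing whether they share a circle. One vector junction per contig, with all four ends well covered, would favour an interrupted insert, to be confirmed by sequencing a PCR product across the gap.

If vector lies between the contigs, she should annotate them and assign taxonomy separately, and subclone to locate the activity. If sequence joins them without vector, her single locus stands. I recommend doing the run and reporting linkage as unknown until it is analysed.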